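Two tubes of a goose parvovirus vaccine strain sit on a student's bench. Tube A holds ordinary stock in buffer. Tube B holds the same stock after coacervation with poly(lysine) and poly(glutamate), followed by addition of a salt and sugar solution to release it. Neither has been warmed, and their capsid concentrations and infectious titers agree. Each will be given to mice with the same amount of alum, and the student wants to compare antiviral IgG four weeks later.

**Which tube should raise more IgG?**

Tube A probably will. Matching infectivity invites a prediction of a tie, but B still contains the polypeptides. They could shield major antibody sites without blocking cell entry, or take up binding space on alum. Supporting evidence is sparse, so the size and cause of any gap must be determined experimentally.

**Could poly(lysine) give B an advantage as a second adjuvant?**

Some polycations are adjuvants, but interference is the better working assumption here. Look for masking by comparing antibody binding in solution at equal capsid concentration. Look for competition by spinning down the alum and calculating adsorption as 1 − (supernatant antigen / total antigen), with an alum-free blank for sedimenting droplets.

**How should the student extend the mouse experiment?**

Add stock in release solution, stock in release solution with polypeptides, and a polypeptide-only control, keeping doses matched. Comparing A, the two new virus groups, and B in order separates vehicle, polymer, and encapsulation effects. Express each as a ratio of geometric mean IgG titers against native virus, with a confidence interval.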